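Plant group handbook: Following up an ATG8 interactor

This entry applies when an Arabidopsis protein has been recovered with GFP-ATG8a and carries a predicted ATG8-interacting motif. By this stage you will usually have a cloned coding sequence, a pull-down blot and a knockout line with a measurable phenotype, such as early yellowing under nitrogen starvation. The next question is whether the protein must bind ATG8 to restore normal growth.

1. Make two mutants together. In one, replace the aromatic residue (position 0) and aliphatic residue (+3) with alanine. In the other, remove roughly −1 through +8, guided by conservation and a bound-peptide model. Substitutions can abolish binding to one ATG8 while sparing its relatives, possibly through flanking contacts.

2. Preserve targeting signals and folded domains, since damaging them would confound the phenotype. If the motif is inside a fold, skip deletion and perturb the ATG8s instead.

3. Test the entire family, because untested members may sustain function. This step matters most. Humans have six paralogs, whereas Arabidopsis has nine, ATG8a through ATG8i. Pair FLAG-tagged wild type and each mutant with every GFP-ATG8 and with free GFP.

4. Capture GFP and probe inputs and eluates for both tags and NBR1, the plant counterpart of p62, to verify working baits. Extract nuclei thoroughly for nuclear proteins, or you may miss the bound pool.

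5. Include wild type with a docking-site mutant bait equivalent to human LC3B F52A/L53A. Reduced recovery supports this mode of binding even if the alanines have no effect.

6. Calculate eluted FLAG ÷ input FLAG ÷ eluted GFP, relative to wild type, to correct for expression and capture. Accept a mutant only when all wild-type interactions fall strongly and repeatably while abundance, location and turnover stay normal. Otherwise, redraw the deletion or search for a second motif.

7. Complement the knockout with both mutants. Healthy plants carrying a partial binder do not establish ATG8 independence.

8. Check the protein's other activities, since deletions can cause unrelated damage. Also deplete several isoforms singly. A relevant depletion should impair wild-type rescue more than deletion rescue.

The deletion design rests on one protein and may not transfer to plants. Use the substitution mutant whenever it passes step 6.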